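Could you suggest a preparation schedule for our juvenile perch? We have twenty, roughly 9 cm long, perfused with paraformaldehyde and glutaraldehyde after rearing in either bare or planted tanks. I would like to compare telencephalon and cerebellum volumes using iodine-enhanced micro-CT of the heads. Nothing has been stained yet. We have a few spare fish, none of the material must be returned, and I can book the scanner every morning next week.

The usual approach is to immerse the head intact, but the lenses then accumulate so much iodine that they harden the beam. The resulting bands and streaks can darken brain near the eyes, just where you need to outline the telencephalon. Unstained images give no warning. Support for this is preliminary and the size of the error is unknown, so begin with your spares.

First take a baseline scan. Then do the essential step, which is removing both lenses. Keeping the head moist, make a short incision at the junction of cornea and sclera, cut the suspensory ligament and accommodatory muscle, and ease the lens out without traction. Leave the eye cups in place to protect the optic nerves and brain.

Do not open the braincase, as stain gets in through the skin, nostrils, mouth and neck. Stir each head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v). Change it daily and provisionally allow four days.

At every change, scan the head, air and water with identical settings. Convert grey values g using HU = 1000 × (g − g_water)/(g_water − g_air). This cannot repair local streaks, so register each scan to the baseline and inspect the orbits.

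Draw profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, avoiding ventricles. Record edge steepness, the mean brain-to-cavity difference and the interquartile range within the brain. Stop when your slowest target region has sharp edges, strong contrast and a range that has begun falling. A central dip suggests more time is needed, though myelination also affects profiles. The front may overstain before the back is ready.

Apply that schedule to both groups. Report regional shrinkage as 100 × (initial width − final width)/initial width, expecting to lose roughly a sixth in unbuffered stain. The images should support segmentation, but do not treat brightness as a pure measure of tissue composition.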